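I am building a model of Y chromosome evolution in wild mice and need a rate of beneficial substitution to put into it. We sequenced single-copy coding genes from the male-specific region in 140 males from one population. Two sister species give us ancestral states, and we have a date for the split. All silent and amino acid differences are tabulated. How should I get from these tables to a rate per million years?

What stands out is that your genes are completely linked. A sweep anywhere in the region can fix weakly deleterious mutations throughout it. High-frequency polymorphisms carry the evidence of this relaxed constraint, so a McDonald–Kreitman estimate restricted to the customary 15–75% could feed your model an inflated rate. Competing beneficial mutations also linger at high frequency, however, so diagnose before choosing.

1. Count the non-synonymous and synonymous derived variants found in exactly i males, calling them pA(i) and pS(i).

2. Form three classes. Low covers 1–20 males, medium covers 21–105, and high covers 106–139.

3. Within each, obtain R = ΣpA/(ΣpS + 1). Obtain WA and WS by averaging i × pA(i) and i × pS(i) over every i, even those without variants.

4. Work out D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).

5. Bootstrap entire Y haplotypes. Take percentile intervals for D1 and bias-corrected accelerated intervals for the others.

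6. Select the window. A clearly positive D1 shows susceptibility to hitchhiking. If the medium-only estimate below is also positive, supporting sweeps, use 21–139. With D1 near zero, D2 negative and D3 positive, clonal interference dominates, so use 21–105. With D2 strongly negative and D3 zero or negative, background selection dominates whatever D1 says, and both windows may fall far short. Consider asymptotic MK extrapolation then, which handles deleterious but not beneficial polymorphisms. If D1 and D3 are both large, the wider window's advantage is less certain.

7. Compute a = kA − kS × R(window), using non-synonymous and synonymous fixations on your lineage, and divide by the split's age in millions of years. An error of 0.05 in R moves a by 0.05 × kS.

8. Publish both windows with their counts, and run your model with each rate.

This guidance comes from simulations of short, fully linked sequences at constant population size. It gives directions of bias, not correction factors. Synonymous selection and demographic change were untested, and a bottleneck might resemble clonal interference.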